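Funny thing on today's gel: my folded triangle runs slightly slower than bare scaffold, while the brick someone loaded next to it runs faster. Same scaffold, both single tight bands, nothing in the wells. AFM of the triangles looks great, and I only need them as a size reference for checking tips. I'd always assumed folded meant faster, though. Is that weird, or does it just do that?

It just does that, and your triangles are fine. Mobility depends on shape as well as mass and charge, so folding can shift a band either way.

- Bare scaffold collapses into a fairly compact, flexible coil that deforms to get through the pores.
- The triangle is wide, flat and stiffer, so it often runs level with the scaffold or a little behind.
- The brick packs the same scaffold into a small volume, so it usually runs ahead.

The order can also change with agarose percentage and magnesium. With a tight band, clean wells and good AFM, go ahead and use them. For checking tips, compare the apparent width of an edge or the sharpness of the central hole, since height tells you little about bluntness.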